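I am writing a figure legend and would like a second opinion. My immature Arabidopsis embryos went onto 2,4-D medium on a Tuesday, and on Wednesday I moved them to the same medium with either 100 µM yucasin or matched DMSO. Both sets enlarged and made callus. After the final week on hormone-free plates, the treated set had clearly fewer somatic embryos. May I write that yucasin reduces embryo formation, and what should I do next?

Yes, write that. Such counts mislead when embryos meet yucasin immediately after dissection, because the explants can all die and dead tissue produces nothing. Yours spent Tuesday to Wednesday without it and went on growing, so that explanation does not apply. Report the yield against the DMSO control, and state the dose, the day treatment began and the continued growth in the legend. Next, keep the same schedule and test L-kynurenine and IAA add-back, titrating each, to check that the reduction comes from lower auxin synthesis.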